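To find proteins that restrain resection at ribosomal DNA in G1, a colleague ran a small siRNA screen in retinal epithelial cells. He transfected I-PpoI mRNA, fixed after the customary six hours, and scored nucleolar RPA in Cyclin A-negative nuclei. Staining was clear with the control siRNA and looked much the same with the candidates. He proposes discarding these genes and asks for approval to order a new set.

Keep the candidates for now. The screen needs a time when control G1 cells are still holding resection back. That is true for roughly the first two hours, but from about four they accumulate RPA anyway. By six, a knockdown that allowed immediate resection could resemble the control.

First fix control cells at 0, 1, 2, 4 and 6 hours. Find the earliest point with comparable γH2AX across phases and S/G2 RPA above the level seen with catalytically dead enzyme. Rescreen there, probably at two hours, although the window differs among cell lines.

For every siRNA, divide damaged G1 cells with RPA in or bordering nucleoli by all damaged G1 cells. Rank genes by the increase over control, using S/G2 cells as a positive reference. Confirm that hits show RPA2 Ser4/Ser8 phosphorylation and lose signal upon MRE11 inhibition.

Retain the original images as a record of G1 behavior after long nuclease exposure. That response may reflect persistent breaks, an explanation still unproven, and it cannot rule out an early restraining role.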